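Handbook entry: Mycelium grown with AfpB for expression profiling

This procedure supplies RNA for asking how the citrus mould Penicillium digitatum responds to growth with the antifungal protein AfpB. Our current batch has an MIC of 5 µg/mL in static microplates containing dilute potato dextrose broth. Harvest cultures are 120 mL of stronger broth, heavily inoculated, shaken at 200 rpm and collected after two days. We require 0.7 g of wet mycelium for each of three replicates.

The usual approach is to dose at a tenth to a fortieth of the plate MIC and add flasks to make up the loss. Its flaw is that the yield may be zero. With strong shaking, AfpB added at inoculation can prevent growth near MIC/60, and near MIC/130 you may recover only about 5% of normal biomass. Do not rely on stronger broth or a heavy inoculum for protection.

1. Decide when exposure starts. For an acute response, grow cultures for two days, then give MIC/4 (1.25 µg/mL) for one to three hours. For continuous exposure, dose with the conidia and follow the remaining steps. The choice matters because the same gene can move in opposite directions in the two designs.
2. Pilot under the full harvest conditions, including flask type, volume, speed, broth, inoculum and timing. The reason for the change in potency is unknown, so a miniature version may mislead.
3. Prepare an untreated control and twofold dilutions from about 0.31 to 0.005 µg/mL. This is the critical step, because usable doses may lie well below MIC/100. Widen the series until it brackets partial growth. Existing evidence is sparse and establishes no moderately inhibitory dose.
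4. Weigh the mycelium and select a dose that gives repeatable inhibition and enough material. Lower the dose if flasks stay clear, since a single twofold step can separate some harvest from none.
5. Divide 0.7 g by the measured treated yield and round up, so that each replicate has enough. A yield of 0.12 g would call for six flasks per replicate.
6. Compare the main run's treated-to-control biomass ratio with the pilot's to catch drift. Record severe inhibition, because delayed development can itself change expression.
7. Pilot any AfpB-overexpressing strain separately, since nearly normal growth on agar can conceal a poor flask yield.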